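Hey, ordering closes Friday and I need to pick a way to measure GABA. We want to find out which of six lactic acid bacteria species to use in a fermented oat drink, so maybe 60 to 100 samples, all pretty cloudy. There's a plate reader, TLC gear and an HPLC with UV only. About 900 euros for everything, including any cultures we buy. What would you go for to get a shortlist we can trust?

I'd screen by TLC and confirm by HPLC. GABA production varies greatly within species, so shortlist strains, buying documented producers (especially Levilactobacillus brevis and Lactiplantibacillus plantarum) and borrowing extras. Check that the evidence is for the exact strain number you order, since even a type strain may make little or none. Allow roughly €500 for cultures and €400 for consumables.

1. Ferment your oat base in triplicate for 48 to 72 hours, with and without 1% monosodium glutamate. Include uninoculated controls, since oats contain GABA.
2. Clear samples with three volumes of ethanol and centrifuge.
3. Run on silica in butanol, acetic acid and water (4:1:1) beside GABA and glutamate standards, then heat with 0.2% ninhydrin.
4. Derivatise the best 20 with dansyl chloride and quantify on C18 at 254 nm, checking spike recovery.

If you lack a C18 column, price up a GABase plate assay (340 nm) instead.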